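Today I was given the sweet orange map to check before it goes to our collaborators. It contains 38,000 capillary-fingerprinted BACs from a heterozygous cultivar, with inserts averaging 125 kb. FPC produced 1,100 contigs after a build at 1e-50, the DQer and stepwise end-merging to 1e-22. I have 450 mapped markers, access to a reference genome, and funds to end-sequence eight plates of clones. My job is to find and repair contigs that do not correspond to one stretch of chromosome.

My first thought was to check the joins made at 1e-22, since the DQer has already been run. But all it does is reassemble contigs with questionable (Q) clones at stricter cutoffs. If unrelated regions share many bands, perhaps through repeats, they can join at 1e-50 and stay joined, Q clones included. Nothing in the merge log would point me to them. The leftover Q clones are my better lead.

First, I will tabulate Q clones divided by total clones and sort the contigs. A contig with 15 Qs among 50 clones would score 30%, well over the rough starting line of 20%, or twice our average. One Q among four clones would mean little.

Second, I will add contigs whose markers fall on different linkage groups, moving the Q-rich ones to the top. I must leave wells for late merges, which can still be wrong, and for random low-Q contigs.

Third, I will sequence ends from along each chosen contig, mask repeats and align them. A usable clone needs both ends placed unambiguously, oriented consistently and within about 250 kb, twice our mean insert.

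Fourth, I will call a chimera wherever at least two clones land on one chromosome and at least two on another. That misses false joins within a chromosome, so I will look for far-apart clusters too. Clones stacking on the same interval may just be alleles. If only one clone disagrees, I will remove it or correct its marker and keep the contig.

Fifth, I will try 1e-60 on the confirmed chimeras. Most will probably hold, which does not clear them. Those I will cut by hand according to the anchors, checking that every piece maps to one region.

Finally, I will compare how often high-Q and random contigs prove chimeric, and move the threshold or search more widely as needed. Its false-positive rate is unknown and other groups' experience varies, so no contig gets cut for its score alone.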